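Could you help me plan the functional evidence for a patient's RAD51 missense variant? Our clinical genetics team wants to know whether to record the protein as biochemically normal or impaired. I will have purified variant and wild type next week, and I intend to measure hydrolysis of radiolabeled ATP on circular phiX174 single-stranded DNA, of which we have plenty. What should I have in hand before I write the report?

Above all, you need a comparison at 3 nucleotides per protomer, because being generous with that DNA could produce a falsely reassuring report. Wild-type human RAD51 loses speed when long circular ssDNA is in excess, at 2 μM protein and 1 mM magnesium. For one variant, and possibly others, this all but erases a turnover defect approaching twofold.

Run your two proteins side by side at 2 μM with 6 μM nucleotides. Vary ATP up to saturation and fit the Michaelis–Menten equation to obtain turnover and Km.

Next, do a gel shift, asking how much of each protein it takes to form complexes. Keep this experiment even if their ATPase rates peak at the same DNA concentration, since that agreement might survive a moderate loss of affinity.

Finally, assay strand exchange. A slow ATPase can still exchange strands well, so the clinicians need those findings separately.

Write "normal turnover" only if the variant matches wild type at the 3-to-1 ratio, and write "normal binding" only if the gel supports it.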